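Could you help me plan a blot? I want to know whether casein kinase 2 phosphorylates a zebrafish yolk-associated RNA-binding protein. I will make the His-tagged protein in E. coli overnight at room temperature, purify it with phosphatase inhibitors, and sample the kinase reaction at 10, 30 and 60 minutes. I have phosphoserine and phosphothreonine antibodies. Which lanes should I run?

Most people would run the three time points and take any band as success. But E. coli can deliver a protein with no kinase domain already phosphorylated on serine, threonine and tyrosine. This is known for Arabidopsis UBP1b, and extending it to a fish protein would be a guess, so test yours.

Incubate 10 nmol with 2000 units of lambda phosphatase in 50 µL of buffer with 2 mM MnCl2 for 1 hour at 30 °C. Blot about 5 µg treated and untreated, and do likewise with a known phosphoprotein to verify the reagents.

If the untreated protein is blank, go ahead. If treatment clears it, use treated material with the phosphatase removed or inhibited. If signal stays, as some of UBP1b's does on blots judged without densitometry, identify it by Phos-tag or mass spectrometry.

Whichever you find, put a no-kinase lane from that same preparation beside your time points. Call the protein a substrate only if the kinase lanes exceed it at equal loading.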